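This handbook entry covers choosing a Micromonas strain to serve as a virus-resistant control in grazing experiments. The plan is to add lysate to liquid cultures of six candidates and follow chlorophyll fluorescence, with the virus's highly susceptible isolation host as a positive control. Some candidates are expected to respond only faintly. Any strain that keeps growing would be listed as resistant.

The faint responders need attention. In Ostreococcus tauri, weakly susceptible strains can clear in soft agarose without lysing in liquid, for unknown reasons. Treat that as a risk in Micromonas.

1. Also spot lysate on weak responders and proposed controls in soft agarose, because agreement on the isolation host cannot vouch for them.
2. Match lysates, starters, light and temperature, so that results are comparable.
3. Report each assay with its dose, because negatives apply only to those conditions.
4. If results reproducibly disagree, test all six both ways. Choose a control that is negative in both.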